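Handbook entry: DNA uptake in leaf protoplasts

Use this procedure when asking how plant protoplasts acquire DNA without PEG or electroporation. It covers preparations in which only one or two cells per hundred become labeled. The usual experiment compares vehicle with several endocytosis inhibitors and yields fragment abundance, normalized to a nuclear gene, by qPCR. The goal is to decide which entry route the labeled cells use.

The signal comes from a few cells that actively take up DNA, plus any whose membranes let it through. An inhibitor can suppress only the first group but can recruit the second from the entire preparation, so the total may rise manyfold despite successful inhibition.

1. Measure the competent fraction, f, using fluorescent DNA, protease stripping and confocal sections. Surface binding would otherwise inflate it.
2. Titrate several inhibitors per route, including nystatin and cytochalasin D, for each tissue and species. A drug tolerated by one cell type may injure another.
3. Count DNA-positive cells at every dose and inspect them. A growing fraction, or new fluorescence across unrelated channels, suggests injury. Compare with untreated cells because chlorophyll also fluoresces.
4. Include an impermeant dye throughout DNA exposure, since that is when leakage matters. Record the newly stained fraction as d, and those cells' probe brightness relative to competent cells as k.
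5. Calculate kd/f and keep doses where it is well below the decrease you need to resolve. This is the decisive step, because the ratio to vehicle is R ≈ r + kd/f, where r is the proportion of active uptake left. With f = 0.02 and k = 1, just 2% leakage makes a perfect inhibitor look inactive. Routine viability cutoffs would pass that sample.
6. If no dose qualifies, change drugs or sort intact protoplasts, because digestion will not reliably rescue the measurement.
7. Treat with DNase, then proteinase K, to remove surface material. Run qPCR against the nuclear reference and compare with cell counts, as labeling and entry can diverge.
8. Name a route only when independent inhibitors reproducibly reduce internalized DNA. Log large rises as probable damage, which cannot establish compensatory uptake.

The supporting evidence is limited and comes from animal tumor cells. The equation, dye check and sorting are untested precautions, so include deliberately permeabilized protoplasts to see how much leaked DNA survives your digestion.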